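Separating plasma by size is supposed to reveal which protein carries a drug. One fat-linked oligonucleotide travels in an albumin-sized peak, yet that peak can persist without albumin, possibly because a scarcer protein of similar size binds it.

Gas chromatography is supposed to measure taxadiene, a drug precursor, in engineered leaves. Adding a booster enzyme raises a native compound that emerges at nearly the same time, mimicking better yield. Leaves given only the booster expose it.

Both peaks survive removal of their supposed source.

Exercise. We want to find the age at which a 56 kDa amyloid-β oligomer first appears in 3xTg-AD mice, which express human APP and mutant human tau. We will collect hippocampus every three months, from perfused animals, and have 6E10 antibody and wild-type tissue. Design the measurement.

Solution. One position is to stand for one substance, so anything migrating alongside will be counted too. Like the booster, the tau transgene could add its own signal. Tau also accumulates with age, so you might date the onset too early.

Mutant human tau mice lacking human APP can yield a 6E10 band around 55 kDa. The evidence is limited, and binding to tau is unproven. Blot tau-only hippocampus beside each age group, with wild-type and APP-only lanes, and verify that its human tau at least equals that of your samples. If the tau-only lane shows the band, assign no onset age until tau depletion and end-specific amyloid-β antibodies have clarified what it contains.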